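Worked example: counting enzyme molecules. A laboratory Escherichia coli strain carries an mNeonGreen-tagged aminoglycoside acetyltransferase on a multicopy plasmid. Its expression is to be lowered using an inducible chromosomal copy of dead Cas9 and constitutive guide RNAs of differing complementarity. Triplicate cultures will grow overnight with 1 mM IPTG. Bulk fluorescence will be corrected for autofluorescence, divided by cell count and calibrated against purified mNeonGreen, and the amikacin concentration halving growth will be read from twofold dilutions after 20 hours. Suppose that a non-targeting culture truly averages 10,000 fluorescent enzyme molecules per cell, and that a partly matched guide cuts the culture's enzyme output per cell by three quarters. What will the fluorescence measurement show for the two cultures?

I start with what the calibration assumes. Purified mNeonGreen is a mature, soluble protein in clear buffer, so using it as a standard requires similar brightness per molecule inside cells and little interference from the suspension. Does this material qualify? The cytoplasm of E. coli is well above the pH at which mNeonGreen dims, and the protein matures quickly compared with an overnight culture. Any dark molecules are also excluded from the stated 10,000. Even if some fusion protein clusters, the barrel around each folded chromophore limits quenching. With dilute suspensions and the autofluorescence correction, I would expect optical differences of roughly tens of percent at most, largely shared by both cultures and far short of hiding a fourfold change.

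Next I wonder about uneven dead Cas9 levels. Some cells could be strongly repressed while others escape, although 1 mM IPTG should give near-saturating induction. More importantly, fluorescence adds across cells. A culture in which every cell has 2,500 molecules gives the same reading as one in which a quarter have 10,000 and the rest have none. That distinction could matter for growth in amikacin, but it cannot alter this average, and the three-quarter reduction is already specified for the culture as a whole.

I therefore expect about 10,000 fluorescent molecules per cell in the non-targeting culture and about 2,500 with the partly matched guide. The corrected fluorescence per cell will fall to about one quarter, with both figures representing population means.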